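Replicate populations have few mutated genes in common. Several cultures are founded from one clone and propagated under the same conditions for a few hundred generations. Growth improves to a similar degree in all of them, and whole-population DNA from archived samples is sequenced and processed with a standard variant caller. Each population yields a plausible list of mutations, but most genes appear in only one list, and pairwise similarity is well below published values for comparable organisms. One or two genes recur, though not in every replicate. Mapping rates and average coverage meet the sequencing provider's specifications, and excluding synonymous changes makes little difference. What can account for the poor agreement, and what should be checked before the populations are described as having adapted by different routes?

The likeliest explanation is that the variant lists are incomplete. Standard callers often assume a clonal or diploid sample, so they discard low-frequency alleles, and most miss mobile element insertions, large deletions and amplifications. After a few hundred generations, much of the shared adaptation can lie in exactly those classes, however good the coverage.

The quickest check is to inspect the recurrent genes in populations that apparently lack mutations there, looking for minority alleles, clipped reads and coverage changes. Then reanalyse everything, including the ancestor, with a method that handles mixtures and new junctions, such as breseq in polymorphism mode. Detection near 5% needs roughly 100x or more.

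Next, consider lists inflated by artefacts or hitchhikers. Mask repeats, require support on both strands, and look for mutators with unusually high counts or damaged repair genes. Rising frequencies across archived samples help confirm real variants. If the lists pool several time points, recalculate similarity using only mutations detected at least twice in the same population, and report both versions. Short-lived variants and one-off errors add unshared genes and can pass a frequency cutoff. The filter can also drop real adaptation if sampling is sparse, so try restoring high-frequency mutations first seen in the final sample.

Different genes may also produce the same physiological change, so repeat the comparison by operon and pathway. Check that the published values used comparable durations, sampling, cutoffs and metrics, and compare the observed overlap with chance.

If agreement remains low, sequence a few clones per population, ideally with long reads. Different routes become a defensible description once those searches still show distinct targets, and a convincing one when reconstructed mutations or phenotyping show distinct mechanisms.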